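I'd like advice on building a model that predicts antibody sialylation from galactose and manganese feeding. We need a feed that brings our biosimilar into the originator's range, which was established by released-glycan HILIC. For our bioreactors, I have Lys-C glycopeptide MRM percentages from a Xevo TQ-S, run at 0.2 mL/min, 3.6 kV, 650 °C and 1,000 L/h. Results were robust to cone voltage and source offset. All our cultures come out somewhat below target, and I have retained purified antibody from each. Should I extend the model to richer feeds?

Hold off on richer feeds, because some of that shortfall may arise in your ion source. Hot, fast desolvation gas and, to a lesser degree, high capillary voltage can turn sialylated glycopeptides into smaller forms. Robustness to cone and offset doesn't exclude this, and lowering them may do nothing. Your HILIC target has no such loss, so feeding until the MRM numbers match could make you overshoot.

1. Make a pooled digest and use the m/z 138 product ion, which is likely to give more signal than 204 or 366.

2. Measure the loss at your present settings. Integrate a sialylated parent to get P. At its retention time, integrate the channel for the form missing one sialic acid to get D. Calculate F = D/(D + P). Make sure the native smaller form elutes elsewhere, or use a pure standard.

3. Move to about 3 kV, 400 °C and 400 L/h, with 40–50 V cone and 50–60 V offset.

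4. Give most of your time to a factorial around that point, changing temperature, gas and capillary voltage together and replicating the center. Fit models for F and P, and select a region with minimal F and adequate signal. If your flow demands more gas, measure F after every increase.

5. Screen cone and offset against F under the new conditions. If it doesn't respond, choose them for sensitivity.

6. Analyze several retained samples by both MRM and released-glycan HILIC with fluorescence. For each glycoform, calculate k = HILIC fraction/MRM fraction. Convert peak areas A to corrected fractions with kA/Σ(kA).

7. Test the correction on other retained samples, including your most sialylated ones, and look for values that still read low.

I can't tell you how much of the gap will close. This behavior is documented for only one instrument model and peptide backbone, and there is no general figure for the bias. Rerun the cultures with the validated method, refit the feed model, and extend it only if they still fall short.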